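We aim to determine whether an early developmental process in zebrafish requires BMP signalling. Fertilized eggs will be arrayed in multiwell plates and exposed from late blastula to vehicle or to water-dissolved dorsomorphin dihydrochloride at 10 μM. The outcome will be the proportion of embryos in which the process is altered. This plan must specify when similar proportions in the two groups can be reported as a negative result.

A negative result will be reportable only where the drug has demonstrably dorsalized the embryos. Simply plating eggs and adding compound does not secure this. The regimen is moderately dorsalizing after chorion removal and, on less certain evidence, loses much of that effect when chorions are retained. Similar proportions in intact embryos would thus say little about a need for BMP.

All embryos, including controls, will accordingly be dechorionated in the same way before exposure. A 10 mM stock in water, stored in aliquots at −80°C, will be diluted a thousandfold, with matched water for controls. A sample fixed at 85% epiboly must show ventrally expanded aldh1a2 and no ventral cyp26a1 domain in the drug group, and normal patterns in controls.

Three rules will govern interpretation.

1. If any embryos were dosed intact and barely dorsalized, we will repeat at 10 μM without chorions before considering a dose change.
2. If dechorionated embryos fail the marker check, we will examine the stock and dilution and rerun.
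3. If dorsalization is confirmed and the process is unchanged, we will report no detectable effect of moderate BMP inhibition.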